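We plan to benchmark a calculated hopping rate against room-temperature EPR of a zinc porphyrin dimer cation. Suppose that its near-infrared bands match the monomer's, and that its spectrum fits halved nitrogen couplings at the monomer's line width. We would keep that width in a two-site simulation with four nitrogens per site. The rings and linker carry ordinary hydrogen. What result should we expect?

Most people would first worry about coherent delocalization, but monomer-like near-infrared bands argue against it. I would look at the term you are setting in advance, because an error there gets passed to whatever remains adjustable. In molecular energy models, setting single-atom energies from the training average distorts the fitted interactions, although ordinary test errors look fine.

Your preset term is the width, which includes unresolved proton couplings. Hopping can narrow their contribution by up to √2, so expect a poor fit or, probably, too high a rate. You might reject a sound calculation.

The halved-coupling fit does not show that protons are negligible or that exchange has reached the fast limit. Proton narrowing probably just offsets the broadening from finite hopping. Record frozen-solution proton ENDOR of both compounds, and exchange the largest isotropic couplings, perhaps five, with the nitrogens. Refit the monomer's residual width with that model at negligible exchange, then fix it and fit the dimer's rate.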